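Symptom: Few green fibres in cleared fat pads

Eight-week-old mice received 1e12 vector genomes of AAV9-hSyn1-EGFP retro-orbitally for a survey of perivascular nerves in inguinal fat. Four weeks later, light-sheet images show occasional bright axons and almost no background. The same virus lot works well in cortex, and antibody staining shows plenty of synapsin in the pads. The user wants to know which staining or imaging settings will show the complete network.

**Likely cause:** The hSyn1 fragment can fail to label this depot's tyrosine hydroxylase (TH)-positive and CGRP-positive axons, even where synapsin is present. Adding anti-GFP will not restore them.

**Fix:** Repeat with AAV9-EF1α-EGFP, keeping the dose and interval. It covers both groups with less adipocyte glare than CAG. Distinguish nerves from other labelled cells by TH and CGRP immunostaining.

**Confirm:** Because findings differ among laboratories, stain your existing pads for both markers. Many marker-positive axons without EGFP indicate incomplete labelling. Apply the same test to the replacement vector before scaling up.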